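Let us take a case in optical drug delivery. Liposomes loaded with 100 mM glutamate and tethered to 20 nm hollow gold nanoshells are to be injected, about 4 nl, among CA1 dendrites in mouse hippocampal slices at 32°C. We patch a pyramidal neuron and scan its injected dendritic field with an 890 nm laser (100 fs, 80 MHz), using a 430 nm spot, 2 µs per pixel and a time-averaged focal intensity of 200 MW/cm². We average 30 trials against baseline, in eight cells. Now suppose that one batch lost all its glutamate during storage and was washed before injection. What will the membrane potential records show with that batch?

With the glutamate gone and washed away, I would expect a flat trace only if the light itself is harmless, so I need the dose. A 430 nm spot covers about 1.5 × 10⁻⁹ cm², which makes 200 MW/cm² roughly 290 mW at the focus. Two-photon imaging of dendrites usually needs only a few to a few tens of milliwatts.

At 80 MHz, each pulse carries about 3.6 nJ, giving roughly 2.5 J/cm² and a peak intensity of 2.5 × 10¹³ W/cm². That is around or above the threshold for optical breakdown in water, and well into the range that perforates membranes. Does the short dwell rescue it? Each pixel still receives 160 pulses, and ionisation happens within a single pulse. Even with severalfold scattering losses, multiphoton damage would remain likely.

The gold adds to this, since nanoshells can generate vapour bubbles at fluences of roughly tens of mJ/cm², whether or not their liposomes contain anything. They may soon melt and lose their resonance, but the direct action on dendrites will persist. A leak of just 1 nS at a 65 mV driving force carries 65 pA, enough for roughly 6 mV across 100 MΩ. Averaging will preserve such scan-locked responses.

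I therefore expect the empty batch still to show laser-evoked depolarisations, possibly with spikes, followed over repeated trials by incomplete recovery and falling input resistance. These could be mistaken for glutamate release. I would scan uninjected tissue, repeat with AMPA and NMDA receptors blocked, and lower the power until empty liposomes give no response.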